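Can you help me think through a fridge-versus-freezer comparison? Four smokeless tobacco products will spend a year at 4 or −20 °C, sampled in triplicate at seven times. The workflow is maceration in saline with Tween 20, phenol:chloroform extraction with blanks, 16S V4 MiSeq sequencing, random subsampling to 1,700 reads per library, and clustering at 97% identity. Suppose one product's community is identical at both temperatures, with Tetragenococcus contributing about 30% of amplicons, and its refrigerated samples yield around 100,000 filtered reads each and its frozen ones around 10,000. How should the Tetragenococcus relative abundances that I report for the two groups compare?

I'll start with the tenfold difference in read depth, since that is what separates the groups besides temperature. A random draw of 1,700 reads from a library containing 30% Tetragenococcus should contain about 510 of its reads, whether the library holds 100,000 or 10,000. The sampling standard deviation is about 1.1 percentage points in either case. Both depths comfortably exceed the cutoff, so I would not selectively lose frozen samples. Deeper libraries reveal more rare taxa and spurious clusters, but equal subsampling largely evens that out, and it hardly affects a genus this abundant.

Next I ask whether extraction and amplification biases really cancel. Freezing could alter lysis, or the lower yield could reflect less template and hence a larger share of reagent contamination. To pull 30% down to even 25%, though, contaminants would need to supply a sixth of the reads, and such prominent taxa should be recognisable in the blanks. Read yield also depends heavily on library pooling, so it is weak evidence of low biomass. With the same product, the same community and about 30% of amplicons in both groups, I have no basis for invoking a differential bias. Copy number and primer preferences may make the amplicon share differ from the cell share, but they do so equally here.

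I would expect to report about 30% Tetragenococcus for both groups, with individual libraries mostly between 28 and 32% from read sampling alone, plus ordinary replicate variation. No further correction for depth is needed.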